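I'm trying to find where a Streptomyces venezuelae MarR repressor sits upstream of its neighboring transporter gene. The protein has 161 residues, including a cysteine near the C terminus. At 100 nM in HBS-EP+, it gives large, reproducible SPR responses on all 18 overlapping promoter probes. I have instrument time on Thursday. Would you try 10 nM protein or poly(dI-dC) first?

Signals like these can arise when a lone cysteine oxidizes in reductant-free buffer, tying dimers together so that each binding event deposits extra mass. Dilution, competitor and salt cannot break disulfides, so spend Thursday testing oxidation.

Pre-reduce your repressor, add fresh 1 mM DTT to the running and dilution buffers, and repeat all 18 probes at 100 nM. If just a few remain positive, map those and keep DTT thereafter. The precedent is only one protein, so if the pattern persists, examine charge effects, aggregation and surface binding.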